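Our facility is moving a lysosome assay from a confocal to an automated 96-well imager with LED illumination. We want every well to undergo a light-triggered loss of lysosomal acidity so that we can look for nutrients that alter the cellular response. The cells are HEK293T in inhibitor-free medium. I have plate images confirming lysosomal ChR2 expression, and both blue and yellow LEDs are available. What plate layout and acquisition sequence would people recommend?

First, replace ChR2 with the lysosome-targeted chloride pump NpHR3.0. Your cells have working V-ATPase, and in that state ChR2 makes lysosomes more acidic, even though it conducts protons. It alkalinises them only after the pump is blocked. Moving to LEDs and plates does not remove that dependence, so you could screen the opposite of your intended change.

Then set up the run as follows.

1. Coexpress mCherry-tagged lysosomal NpHR3.0 and lysosomal pHluorin in the assay wells.
2. Reserve wells for tag and reporter alone, a nonconducting opsin, and a plasma-membrane opsin. These test for illumination artefacts, dependence on ion flow and dependence on location, respectively.
3. Acquire a baseline with dim excitation near 488 nm. Stimulate near 594 nm and keep imaging for about three minutes. Stagger the wells so that each is read at the same times after its own light onset.
4. Calculate F/F0 for each well, where F is background-subtracted fluorescence and F0 is its prestimulation value. A gradual increase over one to three minutes indicates rising pH.
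5. Titrate the LED to the lowest intensity giving a clear increase while identically lit tag-and-reporter wells stay flat. Confocal power settings will not transfer directly.
6. Confirm the direction under each nutrient condition before scoring anything downstream. TFEB entry and mTOR inhibition are no proof of lost acidity, as ChR2 also produces them. If a direction is surprising, repeat with bafilomycin A1, and suspect V-ATPase if it reverses.
7. For a slower functional check, run DQ-BSA in separate wells and expect reduced degradation.

The supporting evidence is limited to this one cell line and does not establish how long the shift persists, so follow pHluorin across your whole assay window. Calibrate if you need pH units, and remember that hits could reflect voltage or other ions as well as pH.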